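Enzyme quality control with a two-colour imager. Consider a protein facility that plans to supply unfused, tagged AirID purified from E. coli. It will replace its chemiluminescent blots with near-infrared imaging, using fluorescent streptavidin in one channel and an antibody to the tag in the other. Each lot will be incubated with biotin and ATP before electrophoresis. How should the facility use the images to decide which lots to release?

It is tempting to divide the biotin signal on the enzyme by its tag signal and call the ratio activity. However, unfused AirID from E. coli or wheat extract gives no detectable self-band on biotin blots even when it works. Expect the same with a new imager, and give the enzyme something else to label.

Choose a protein carrying the BirA acceptor peptide, AviTag. It must be unbiotinylated and must separate from AirID on the gel. Combine 2 µM enzyme with 1 µM substrate, 25 µM biotin, 1 µM ATP and 5.5 mM magnesium chloride. Prepare enzyme-only and no-enzyme reactions too. Sample each before and after 30 minutes at 37 °C, then blot and image both channels. These amounts suit radiolabel detection, so try more ATP if the fluorescence is faint or absent.

Inspect the no-enzyme lane first and resolve any labelling there. Biotin gained by the substrate then demonstrates catalysis, whether or not the enzyme has a band. Rely on self-labelling in this setup only if the enzyme alone gains signal. When neither protein gains any, examine expression, reagents and detection.

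Wild-type BirA also labels AviTag, so proximity labelling needs a second test. Make AirID-p53 and GST-MDM2 by cell-free synthesis, mix 5 µL of each for one hour at 26 °C, and label for three hours with 500 nM biotin in 15 µL. The GST moves MDM2 clear of the labelled fusion. Look for the partner band, using unfused AirID and a non-interacting protein as controls.

Is this sure to work? No. The acceptor reaction does reveal activity that the enzyme-only blot misses, but its starting conditions may need adjusting. The partner test is workable without having been shown to outperform alternatives, and a real partner can go unlabelled. Release lots that label the acceptor as catalytically active, and take the enzyme forward to the partner test.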